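Long nerve branches on an ageing mutant fly's flight muscles are easily read as healthy. But the usual stain marks membrane whether or not its synapses are intact, and branches can lengthen as synapses deteriorate.

Similarly, malaria cysts in a mosquito's gut show that infection has begun, yet in the heat many infections never reach the salivary glands. Both signs can survive the failure of what matters.

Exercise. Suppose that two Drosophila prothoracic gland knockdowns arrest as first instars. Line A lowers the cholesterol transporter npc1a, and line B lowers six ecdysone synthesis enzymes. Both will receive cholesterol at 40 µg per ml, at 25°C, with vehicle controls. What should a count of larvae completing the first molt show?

Solution. The count concerns only an opening step, which complete and incomplete recoveries can share. That molt is the stained branch or gut cyst, with later function unexamined. Expect both lines to beat vehicle, B probably because its remaining enzymes use the extra substrate. Both would seem short of cholesterol.

One molt on cholesterol or 7-dehydrocholesterol cannot locate a defect. Feed a precursor series, record the furthest stage on day 5, and compare third-instar fractions with an ecdysone group. A should go on to develop normally on cholesterol. B should mostly stall as small second instars, doing progressively better on later compounds. A single limiting reaction would give a third profile, jumping from poor to full rescue.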